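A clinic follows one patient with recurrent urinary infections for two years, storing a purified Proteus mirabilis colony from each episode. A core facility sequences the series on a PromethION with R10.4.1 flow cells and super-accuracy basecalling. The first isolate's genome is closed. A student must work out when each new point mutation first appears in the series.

**Why might Clair3 miss a mutation entirely?**

Its `--haploid_precise` mode discards real SNPs misclassified as heterozygous. Recounting reported sites cannot reveal one lost from every episode carrying it.

**How should the student recover it?**

Add BCFtools, pool both callers' filtered candidates, and recount across episodes, demanding clear majorities on both strands. Accepting heterozygous calls indiscriminately increases total error.

**What else protects the timeline?**

Preserve uniquely mapped, normal-depth repeats, which can hold mutations. Begin with mapping, validate against Illumina for Proteus, and confirm uncertain relationships with polished assemblies, because neither approach always wins.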